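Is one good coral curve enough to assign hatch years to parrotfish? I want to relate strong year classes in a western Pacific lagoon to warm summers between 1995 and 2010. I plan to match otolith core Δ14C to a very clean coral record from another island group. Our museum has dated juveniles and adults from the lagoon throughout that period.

Check it against your fish first. Clean coral curves can sit above otoliths, as happens with north Caribbean red hind. If yours does, hatch years will come out late and pair with the wrong summers.

Run 8 to 10 museum samples across 1995 to 2010, using age-0 otoliths and adult edges dated to the middle of their growth. Mean coral-minus-otolith Δ14C, divided by the absolute slope, estimates how late your dates would be. Keep the curve if the offset is trend-free and within roughly a year. Otherwise, start by trying a known-age lagoon series.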